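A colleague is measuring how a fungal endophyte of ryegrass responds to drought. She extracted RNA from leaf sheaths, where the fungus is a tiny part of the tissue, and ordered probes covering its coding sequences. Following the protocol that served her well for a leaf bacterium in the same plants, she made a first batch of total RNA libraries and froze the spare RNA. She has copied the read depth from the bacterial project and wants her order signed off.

I would hold the order. A bacterial capture can be about 90% coding while a eukaryotic capture from the same material carries a heavy load of multimapping rRNA. For these libraries, she should provisionally treat 20-30% of fungal-mapped reads as countable, and nearer 20% in thinly colonized plants. Selecting poly(A) RNA before capture should bring that to around 50% and preserve more weakly expressed genes.

Those estimates come from little evidence, and experience elsewhere is mixed, so she should test them on this fungus. She can make a poly(A) library from her least colonized sample and capture it alongside a total RNA library. She should map to grass and microbes together and tabulate the fungal, coding, multimapping and rRNA fractions. Filtering to unique reads would conceal the repeated rRNA loci.

If rRNA dominates, I recommend rebuilding from the frozen RNA. Either way, the order should equal desired counts / (fungal-mapped fraction × coding fraction), with a margin for duplicates. Screening the probes against fungal and grass rRNA is worthwhile, but may not stop the carryover, whose cause is unsettled.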